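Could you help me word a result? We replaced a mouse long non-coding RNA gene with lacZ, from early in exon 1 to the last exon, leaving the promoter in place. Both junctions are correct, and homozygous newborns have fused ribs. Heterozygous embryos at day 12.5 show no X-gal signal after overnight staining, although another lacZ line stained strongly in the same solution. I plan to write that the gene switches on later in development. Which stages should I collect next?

That sentence would turn a blank reporter into a claim that the RNA is absent, which you have not measured. A replacement starting in exon 1 can cause the knockout phenotype without reporting expression, even with its promoter intact. Your junctions and fused ribs therefore do not validate the stain.

Before collecting later stages, run in situ hybridization for the endogenous RNA on day 12.5 wild types. In parallel, stain about five heterozygotes for up to 24 hours, with wild-type littermates and your working lacZ line.

If the RNA is also absent, go ahead with other ages, including earlier ones. If the RNA is present and only the positive control stains, suspect your allele. Keep it for studying the ribs, and map expression by hybridization or with a second allele that preserves exon 1 and the first intron.

Hotair is the precedent, since its near-complete replacement fails to report while an exon 2 replacement works. That is only one locus, and exon 1 reporters often work well, so let the RNA decide.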